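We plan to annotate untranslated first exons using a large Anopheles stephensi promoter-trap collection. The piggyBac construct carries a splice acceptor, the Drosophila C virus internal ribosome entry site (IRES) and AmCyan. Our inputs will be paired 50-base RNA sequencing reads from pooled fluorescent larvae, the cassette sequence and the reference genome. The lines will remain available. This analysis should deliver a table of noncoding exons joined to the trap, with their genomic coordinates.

**Rationale.** Every annotation depends on recovering a real host junction. We expect splicing at a cryptic acceptor 15 nucleotides before the AmCyan start codon, instead of the designed one about 200 nucleotides before it. This removes the IRES, so a search for the designed junction would miss those exons. As that expectation comes from a single sequenced pool, we will let the reads locate each boundary.

**Procedure.**

1. Take at least the first 14 bases of the AmCyan coding sequence as a tag, and confirm that it has no genomic match.
2. Search the reads for exact matches in both orientations.
3. Keep pairs in which the tag points toward a mate matching at least 47 reporter bases.
4. Follow each tagged read upstream until it departs from the cassette sequence. Record that position and trim off the cassette bases.
5. Map the remainder if it contains at least 15 host bases.
6. Search separately for the designed junction. Some transcripts may retain the IRES, and a 50-base read containing our tag cannot reach their host exon.
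7. Compare the mapped boundaries with host splice donors, allowing for insertions within exons. Confirm insertion position and orientation by genomic flanking PCR.

**Coverage.** We will budget for resolving only about a tenth of the pool's events through the tag search. Unresolved priority lines will go to 5' RACE, initially with every antisense primer inside AmCyan. Unexpectedly short products will be sequenced along with the rest.

**Annotation.** Where the IRES has been removed, we will not assume that reporter translation is independent of the host reading frame. A junction also identifies only the exon next to the trap. We will therefore enter an exon as first and untranslated once its transcript model or RACE sequence supports both descriptions, and list the observed acceptor beside it.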